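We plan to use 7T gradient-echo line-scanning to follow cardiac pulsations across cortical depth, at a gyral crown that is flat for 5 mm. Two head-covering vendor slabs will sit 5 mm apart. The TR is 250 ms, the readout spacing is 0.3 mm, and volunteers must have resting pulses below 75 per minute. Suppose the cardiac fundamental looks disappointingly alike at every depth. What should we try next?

Most people would blame slow sampling, but four samples a second resolve frequencies up to 2 Hz, comfortably above your volunteers' heart rates.

I would look instead at the use of broad tools to cut out a small region. For a given pulse shape, the thicker the band, the longer the ramp between untouched and suppressed tissue. A measurement with no resolution in that direction adds together everything surviving on the ramps.

Your ramps may reach the sulcal walls, with their vessels and pulsating fluid. Those signals would be assigned to depths in the crown, and could make a real gradient look uniform.

So measure the line next, since vendor slabs can leave it much wider than their gap. Certain installations manage 7–9 mm with a +4 mm gap, and others must overlap the slabs to do so. Turn on phase encoding, keep the functional timing, and take an unsaturated reference. Work downward from +5 mm, recording width and centre signal, and go below zero only while enough signal is left. Expect a practical limit of 6–9 mm, because closing the slabs also darkens the line. For your crown, ask a pulse programmer for two sharp 15 mm bands set 3 mm apart, plus thick outer bands, which can give about 4 mm.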